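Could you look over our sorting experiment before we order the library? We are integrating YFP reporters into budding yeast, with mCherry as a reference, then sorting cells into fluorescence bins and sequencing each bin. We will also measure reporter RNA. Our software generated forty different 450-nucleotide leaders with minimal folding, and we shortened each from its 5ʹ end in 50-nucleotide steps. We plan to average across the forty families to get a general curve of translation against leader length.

Regenerate the library first, because averaging cannot remove a bias that all forty families share. Minimizing folding can favor short cytosine-rich repressive motifs, which multiply with length and exaggerate its cost.

Make your software reject known repressive motifs and upstream start codons, junctions included. Banning neighboring cytosines is an untested fallback if you have no list. Give every construct identical start codon context and the same first 45 nucleotides, since changing the cap end may change recruitment. Vary only the interior, and verify that motif counts stay at zero at every length.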